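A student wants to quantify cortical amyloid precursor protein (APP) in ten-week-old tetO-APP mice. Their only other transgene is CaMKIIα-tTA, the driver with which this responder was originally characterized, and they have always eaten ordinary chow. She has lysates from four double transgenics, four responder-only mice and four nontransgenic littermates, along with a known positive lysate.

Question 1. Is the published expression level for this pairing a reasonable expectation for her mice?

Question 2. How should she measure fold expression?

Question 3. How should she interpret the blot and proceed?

Answer 1. A tetO transgene is strongly expressed only when active tTA reaches it, so the best guide to its output is a cross that supplies tTA in the same way. Predictions become unsafe when CreER must first activate a Cre-dependent tTA converter in an untested combination. For example, ztTA can give no detectable APP transgene with neuronal CreER despite its strong promoter, which makes ROSA-LNL-tTA the default there, on limited evidence. Her mice, however, make tTA directly from the CaMKIIα promoter. They have no converter that could fail, and the published level describes the same complete cross. She can use it as her expectation.

Answer 2. She should run an ordinary quantitative western blot. First, she loads equal amounts of protein from all three groups. Second, she probes with the human-specific antibody 6E10, using the positive lysate to confirm that detection works. Third, she measures total APP with Y188, which recognizes mouse and human protein, and measures GAPDH in the same lanes. Fourth, she checks against a dilution series that all signals lie in the linear range, diluting and rerunning samples if necessary. Finally, she calculates a value for each animal:

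Fold expression = (sample APP/GAPDH) / (mean nontransgenic APP/GAPDH).

Answer 3. A value of 1 represents endogenous APP alone, and anything above that estimates the transgene's contribution. Responder-only mice show whether any expression occurs without tTA. She should report the mean and spread for each genotype, treating each mouse as one replicate, and compare the double transgenics with published values for similar tissue and age. If they agree reasonably well, she continues breeding as planned. Nothing in this design calls for importing another line, piloting tamoxifen or testing stop-cassette excision.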